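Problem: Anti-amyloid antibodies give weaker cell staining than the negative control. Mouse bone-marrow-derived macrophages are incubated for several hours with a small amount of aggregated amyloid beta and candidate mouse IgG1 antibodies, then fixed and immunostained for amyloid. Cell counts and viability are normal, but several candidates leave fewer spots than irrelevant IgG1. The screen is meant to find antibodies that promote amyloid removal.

Keep the dim candidates and test them as possible hits. Spots represent amyloid that has entered and has not yet been degraded. Fcγ receptor engagement can accelerate degradation, so selecting bright wells may select poor clearance.

Measure above-background spot area per viable cell, S, with a non-mouse antibody against a distant epitope. Score 1 − S(candidate)/S(isotype) within each of three preparations, across doses, and rank the largest values first.

This direction rests on limited work with tau in microglia, so verify it in macrophages:

- Substitute an effectorless variant, or give anti-CD16/CD32 from 1.5 hours beforehand, titrated up to about 3 µg/ml. Staining should rebound, possibly above control. A rebound with unchanged variable domains argues against masking.
- Titrate bafilomycin A1 from one hour beforehand in wells with and without antibody. Rescue implicates lysosomes but does not separate basal from antibody-driven digestion.
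- Look for acidic delivery of pHrodo-labelled antibody, alongside an amyloid-free control.

If nothing restores staining, investigate masking or blocked entry, and measure amyloid loss from the medium.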